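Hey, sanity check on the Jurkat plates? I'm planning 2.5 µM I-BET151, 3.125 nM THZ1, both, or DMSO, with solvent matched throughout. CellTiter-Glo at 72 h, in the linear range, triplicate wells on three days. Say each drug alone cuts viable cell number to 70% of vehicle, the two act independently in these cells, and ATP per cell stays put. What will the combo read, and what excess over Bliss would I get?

Start with what CellTiter-Glo sees, which is total ATP in the well, reported through luciferase. You have specified constant ATP per cell and a linear response, so luminescence should track viable cell number. A compound could distort that by inhibiting luciferase, but there is no particular reason to expect it at these concentrations, and solvent is matched. Even a fixed percentage inhibition by either drug would multiply through both its single-agent and combination readings, leaving the Bliss excess at zero.

You might also wonder whether the drugs act through targets other than BRD4 and CDK7. I-BET151 also inhibits BRD2 and BRD3, and THZ1 can inhibit CDK12 and CDK13, though that is less of a concern at about 3 nM. This matters when assigning a mechanism, but it cannot change your calculation. Bliss uses only the size of each effect, and you have already stipulated that the effects are independent, whichever proteins produce them.

Your combination should therefore read 0.70 × 0.70 = 0.49, or about 49% of vehicle after background subtraction. That is 51% inhibition, exactly the Bliss prediction of 0.30 + 0.30 − 0.09, so the excess over Bliss is zero. Calculate it against each day's own vehicle and single-agent wells, and expect scatter of a few percentage points on either side. The combination will look clearly better than either drug alone without any synergy, and you would need readings reproducibly below about 49% to claim more than independence.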